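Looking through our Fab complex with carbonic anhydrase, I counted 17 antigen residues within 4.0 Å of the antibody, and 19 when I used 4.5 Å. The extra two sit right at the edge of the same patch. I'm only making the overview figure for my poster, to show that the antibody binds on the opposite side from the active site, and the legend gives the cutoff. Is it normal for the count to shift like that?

Yes, that's completely normal. An interface has no sharp boundary, so widening the cutoff by 0.5 Å usually picks up a few residues around the rim. Both cutoffs are widely used, and your conclusion is the same with either.

I'd use the 17 residues at 4.0 Å, with a legend such as "Carbonic anhydrase residues within 4.0 Å of the Fab are shown in orange." There's no need to report both counts.

For the figure, show the enzyme as a pale surface and the Fab as a cartoon, with contrasting colours for the epitope and active site. A side view with the Fab on one side and the active site on the other makes your point at a glance. The zinc sits deep in its pocket, so draw it as a sphere and make the surface slightly transparent.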